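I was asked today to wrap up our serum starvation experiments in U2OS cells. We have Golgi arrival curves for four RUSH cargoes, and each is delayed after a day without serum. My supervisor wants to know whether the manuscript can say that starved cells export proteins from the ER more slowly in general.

Every RUSH arrival time includes biotin uptake and unhooking as well as transport. My four delays could therefore reflect one slowed release step. I will add an aggregating FKBP cargo, released with 50 µM synthetic ligand, and measure how quickly new puncta of endogenously tagged ERGIC-53 brighten, a proxy needing no trigger. I will run all three assays fed and after 2 and 24 hours without serum. Both additions could look normal while RUSH stays late, so I will claim general slowing only if all three show it.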